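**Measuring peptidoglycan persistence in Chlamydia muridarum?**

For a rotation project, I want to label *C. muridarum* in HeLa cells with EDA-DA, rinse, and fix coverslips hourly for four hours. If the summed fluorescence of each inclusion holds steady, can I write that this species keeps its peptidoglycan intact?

Steady fluorescence cannot establish stability when label can be reused. In *C. trachomatis* L2 in cycloheximide-treated mouse fibroblasts, EDA-DA signal disappears within an hour of MreB inhibition and returns after washout without new probe, despite excess D-Ala-D-Ala.

Your system needs its own check. Verify that an MreB inhibitor promptly stops labeling, then chase with and without it. Wash extra inhibited coverslips and fix after 30 and 60 minutes in plain medium. If signal rebounds or the chases differ, call your original curve net retention. Since the drug might cause degradation, describe drug-dependent fading as loss under inhibition.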